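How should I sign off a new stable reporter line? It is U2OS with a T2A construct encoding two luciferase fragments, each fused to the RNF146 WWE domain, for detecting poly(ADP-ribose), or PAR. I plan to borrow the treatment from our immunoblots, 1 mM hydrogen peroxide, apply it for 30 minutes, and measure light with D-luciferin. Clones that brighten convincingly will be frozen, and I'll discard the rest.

A single heavy peroxide treatment is the usual validation, but here it could make you throw away working clones. With this reporter in U2OS at 30 minutes, the response grows over roughly 12.5–50 µM and is suppressed once you go higher. Your blotting dose is twenty times that upper limit.

Test a range instead. A day after seeding 5,000–20,000 cells per well, apply vehicle and twofold increments covering 3–400 µM peroxide, with 500 µM methyl methanesulfonate in separate wells as a second stimulus. When the half hour ends, move the cells into medium containing 150 µg/mL D-luciferin and read after four minutes.

Do the same with a control line whose N-terminal luciferase fragment carries the nonbinding R163A WWE, and normalize each line to its own vehicle. That control tests whether a rise depends on PAR binding. It isn't known to flag peroxide suppression, so take your dose from the sensor's curve, staying below its high point. Freeze the clones that brighten at that dose while the mutant remains at baseline.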